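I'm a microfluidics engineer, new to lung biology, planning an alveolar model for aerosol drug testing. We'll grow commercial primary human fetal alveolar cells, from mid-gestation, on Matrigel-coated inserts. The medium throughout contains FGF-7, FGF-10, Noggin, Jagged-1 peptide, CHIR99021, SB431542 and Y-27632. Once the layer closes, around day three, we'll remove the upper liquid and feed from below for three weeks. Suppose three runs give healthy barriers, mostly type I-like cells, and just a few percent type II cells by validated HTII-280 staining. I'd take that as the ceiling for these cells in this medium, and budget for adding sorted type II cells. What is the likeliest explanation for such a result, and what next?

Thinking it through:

Three similar runs would show that the procedure is reproducible, but a ceiling is a stronger claim. Validated staining makes a detection failure unlikely, and healthy barriers argue against general toxicity. Mid-gestation cells are immature, and your medium lacks the usual glucocorticoid and cyclic AMP maturation signals, which could limit type II numbers. Still, its FGFs and Wnt activation should support that lineage, and immaturity alone does not explain why so many cells become type I-like.

So I would look at what happens to them on the insert. Some rounded cells may be lost when you aspirate, though one removal seems unlikely to explain the whole result. Attachment and rapid closure favour cells that spread, and spreading on a firm surface pushes alveolar progenitors towards type I identity. Then, on day three, you expose cells from a fluid-filled organ to air and remove their upper supply of medium. Everything supporting the type II state must now arrive through the membrane and Matrigel, which can bind proteins such as FGF-10. The recipe stays the same, but the cells' exposure may not, and they have three weeks to drift.

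My leading explanation is that the culture format turns potential type II cells into type I-like cells, with the early, prolonged air exposure an avoidable contributor. I am fairly confident that you have not demonstrated a ceiling, and less sure how much comes from air exposure as opposed to the flat surface. In either case, added type II cells could convert in the same way.

Hold off on budgeting for sorted cells. Run the same lot and medium on parallel inserts, lifting half as planned and keeping half submerged, and count type II cells at day three and weekly afterwards. If submersion retains more, grow them that way and introduce air only shortly before aerosol dosing. If both start high and decline together, address the substrate next.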